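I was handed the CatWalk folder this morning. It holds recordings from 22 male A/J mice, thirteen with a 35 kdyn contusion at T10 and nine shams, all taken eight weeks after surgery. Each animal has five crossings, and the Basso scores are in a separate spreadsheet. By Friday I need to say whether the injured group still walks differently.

The strain decides my readout. Healthy A/J mice already have odd print positions and regularity near 50%, so those measures could hide this injury. I'll make girdle support primary: 100 × time on just the two forepaws or just the two hindpaws / time analyzed. Four-paw support comes second. I'll average each animal's uninterrupted crossings, requiring at least three, test two-sided against our shams, and repeat with speed as a covariate. This ranking rests on little evidence, so I'll check whether the answer agrees with our Basso scores.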